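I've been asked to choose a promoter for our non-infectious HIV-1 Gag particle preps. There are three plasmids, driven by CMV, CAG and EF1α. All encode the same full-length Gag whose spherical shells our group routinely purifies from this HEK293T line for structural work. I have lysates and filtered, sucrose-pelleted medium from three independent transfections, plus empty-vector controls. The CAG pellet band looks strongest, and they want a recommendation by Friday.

Can I take a stronger band as more product? I wouldn't if I were testing whether a domain was dispensable. A deletion mutant can lose the ability to make shells and still pellet heavily, perhaps on membrane fragments, and I would need electron microscopy to establish that it made particles at all.

Here, though, only the promoter changes. The protein is intact and already known to make shells in these cells. This is a yield comparison, and pelleting suits it, so I'll use the samples I have.

I'll load equal culture equivalents, probe pellets and lysates with the same antibody, and keep signals in the linear range. Pellet Gag per culture is the number that decides the choice. I'll also calculate 100 × (test pellet/lysate) / (CMV pellet/lysate), to see whether any gain reflects better release or just more expression.

If CAG leads across the three transfections and the empty-vector lanes are clear, I'll recommend it on Friday. I don't need to book microscope time.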